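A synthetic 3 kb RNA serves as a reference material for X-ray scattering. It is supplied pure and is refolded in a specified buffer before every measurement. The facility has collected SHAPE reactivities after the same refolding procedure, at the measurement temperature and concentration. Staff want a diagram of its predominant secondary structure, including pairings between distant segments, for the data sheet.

Each reactivity is approximately an average over conformations, weighted by abundance. The pairing energy, 2.6 × ln(reactivity + 1) − 0.8 kcal/mol, turns positive above about 0.36, so it discourages pairing at nucleotides that are usually flexible. It follows that rare or protein-dependent pairings can disappear, which justifies adding an unrestrained fold when seeking biological function.

Here, however, the requested structure is the predominant one under the probed conditions, so the weighting suits the question. Fold with SHAPE as usual, allow any pairing distance, and report that model with its pairing probabilities.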